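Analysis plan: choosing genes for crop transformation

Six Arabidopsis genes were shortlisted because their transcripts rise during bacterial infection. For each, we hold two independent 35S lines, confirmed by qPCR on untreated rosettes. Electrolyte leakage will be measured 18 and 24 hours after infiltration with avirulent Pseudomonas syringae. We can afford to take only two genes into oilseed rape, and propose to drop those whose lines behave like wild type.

These genes are all induced by infection, so wild type may catch up with the transgenic lines during the assay. Meanwhile, 35S output could weaken, persist or strengthen. Reports conflict without a known explanation, so each construct needs checking before we reject its gene.

At both leakage times, we will reserve part of the infiltrated tissue from every line and wild type, alongside matched mocks and an untreated baseline. We will quantify combined native and transgenic transcript and protein against references validated under infection. Two ratios will accompany each result:

Overexpression = infected transgenic / infected wild type.

Retention = infected transgenic / mock transgenic.

The first ratio governs selection, while the second shows how infection changed the level. Genes with verified excess protein and a consistent phenotype in both lines will be ranked for transformation. Those with verified excess but no phenotype can be dropped for this trait. Those with neither will be recorded as inconclusive, because discarding them could eliminate a useful gene whose overexpression was never tested.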